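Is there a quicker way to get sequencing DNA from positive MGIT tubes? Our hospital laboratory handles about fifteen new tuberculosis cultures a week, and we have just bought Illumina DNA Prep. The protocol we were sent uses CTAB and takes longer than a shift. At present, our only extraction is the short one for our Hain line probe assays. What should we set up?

Best answer: If your Hain extraction is GenoLyse, pilot that first. People dismiss it because alkali separates DNA strands and tagmentation needs them paired. Yet the purified extract can give mapping and depth comparable to CTAB, for reasons that remain unsettled.

Wash heat-inactivated cells in saline and treat them with DNase. Run the kit with ten minutes at 95°C, then spin for ten minutes at 21,000 × g. Add 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol to 190 µL of supernatant. After an hour at −20°C, spin for ten minutes at 4°C. Rinse with 70% ethanol, dry, dissolve in 20 µL of water and clean with an equal volume of AMPure XP beads.

Don't substitute Xpert sample buffer, which can give high DNA readings but failed libraries. Screen with a mycobacterial PCR of about 600 bp, then judge library concentration, fragment size, mapping and depth. The evidence is thin, so try your own individual cultures, including sparse ones, before switching.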